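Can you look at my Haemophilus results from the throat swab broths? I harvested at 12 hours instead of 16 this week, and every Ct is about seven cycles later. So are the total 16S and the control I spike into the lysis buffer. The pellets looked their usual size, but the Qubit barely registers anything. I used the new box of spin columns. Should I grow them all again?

I wouldn't regrow them yet, because this looks like an extraction failure. Your spike goes in after growth, so harvesting early can't explain its shift. Seven cycles across all three assays means roughly a hundredfold loss, and the low Qubit reading points to missing DNA rather than inhibition.

If the new box came with wash concentrates, my first bet is that the ethanol wasn't added, so your DNA washed away. Check both bottles, and if in doubt, make up fresh ones with 96 to 100% ethanol as labeled. Next most likely are faulty columns or the wrong type, followed by ethanol missing from the binding step.

To separate these, split one spiked lysate from spare culture four ways, testing old and new columns with old and new wash buffers. The loss should follow the culprit. Also run the spike directly in qPCR at the equivalent dilution. If that amplifies normally but all four preps fail, replace the binding reagents and elution buffer. If all four work, it was probably a one-time slip.

Then re-extract any leftover pellets or broth with the combination that works, keeping the flow-throughs until you've checked the yield. Regrow only if nothing remains, using 16 hours to match earlier batches. Don't report negatives from these extracts, since weak positives would have dropped out.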